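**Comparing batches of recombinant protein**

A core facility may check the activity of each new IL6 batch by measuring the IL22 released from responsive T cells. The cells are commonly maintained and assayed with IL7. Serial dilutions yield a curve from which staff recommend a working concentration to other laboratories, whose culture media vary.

Subtracting a medium-only control is customary, but can overstate what a batch does unaided. IL7 may enhance IL6-driven secretion while contributing almost nothing to that control. Support for this is confined to one cell line, so check the assay cells directly.

Wash them, then run the dilutions with and without IL7, subtracting each curve's own zero-dose value. Compare IL22 per living cell, and include a positive control in both media to detect harm from withdrawal. If healthy cells respond more strongly with IL7, quote a separate working concentration for each medium.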